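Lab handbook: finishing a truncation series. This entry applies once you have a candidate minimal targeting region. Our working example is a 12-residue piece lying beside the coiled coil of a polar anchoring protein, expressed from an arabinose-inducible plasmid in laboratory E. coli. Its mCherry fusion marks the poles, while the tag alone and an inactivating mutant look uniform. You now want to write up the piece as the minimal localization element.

The customary practice is to claim sufficiency from these images, but that may credit the piece with work done by the tag. mCherry appears to associate weakly with itself in bacteria and could replace the lost coiled coil. When foci need both binding and pairing, your controls still look perfect. Steps 1 and 2 provide the deciding comparison.

1. Fuse the piece to superfolder GFP with lysine or arginine at 206, to remove pairing by the tag. Sequence the plasmid, because the original has valine there.
2. Make two dimerizing counterparts, one with alanine at 206 and one with N149Y. Preserve the linker and tagged end. Agreement between the two argues against a quirk of either mutation.
3. Express each tag alone, to exclude foci made by the tag. Put the monomeric tag on the full-length protein too, to confirm that it localizes unaided.
4. Verify by immunoblot that the fusions are intact and similarly abundant, since higher concentrations favor weak association.
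5. Score about 100 cells in each of three cultures, to capture variation between cultures. Divide cells with foci by all fluorescent cells.
6. Match the claim to the pattern. If the monomeric fusion localizes, the piece needs no added dimerizer, though it might self-associate. If only the dimerizing fusions localize and free tags are diffuse, write "sufficient when dimerized." If only mCherry works, report tag dependence of unknown cause. Until you have GFP data, leave the requirement unresolved.
7. Check an apparent requirement by adding a leucine zipper to the monomeric fusion. Rescue supports a role for pairing, but does not establish the native protein's oligomeric state.
8. Assay function separately, because a correctly placed piece may be only partly active.

Direct evidence for this artifact is thin, with pairing inferred rather than measured, and its frequency is unknown. It matters less for tight monomeric binders, and you can skip the comparison if localization is confirmed without a fluorescent protein.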